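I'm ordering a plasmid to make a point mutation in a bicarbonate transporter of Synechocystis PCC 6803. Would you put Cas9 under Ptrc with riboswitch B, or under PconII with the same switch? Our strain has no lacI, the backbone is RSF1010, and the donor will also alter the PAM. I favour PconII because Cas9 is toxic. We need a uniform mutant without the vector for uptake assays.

Your preference judges an inducible system only by its resting state. Yet a promoter sets the supply of message in both states, so weakening it lowers the working level along with the background. That matters most when a job counts only if it is completed many times in each cell.

Here the job is to replace some twenty copies of the transporter gene. With PconII you would probably make too little Cas9, and be left with unedited or mixed colonies. A mixed clone could retain enough normal transporter to make your mutation look harmless. Poor editing with PconII is reported rather than thoroughly documented, but I wouldn't spend an order on it.

Take Ptrc, letting the strong promoter provide enough Cas9 and the tight switch control the leak. Specify Ptrc, its 5′ UTR, the constant region, riboswitch B and untagged Cas9, in that order. You need neither LacI nor IPTG. Don't swap in riboswitch C for extra safety, because it is leaky as well as weak. Put PnrsB driving LVA-tagged MazF on the same plasmid.

Recover transformants without inducer, then plate on 0.25 mM theophylline. After 10–14 days, check green colonies for complete loss of the original allele. Move those to nickel and test several, expecting about a quarter to three quarters to be cured.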